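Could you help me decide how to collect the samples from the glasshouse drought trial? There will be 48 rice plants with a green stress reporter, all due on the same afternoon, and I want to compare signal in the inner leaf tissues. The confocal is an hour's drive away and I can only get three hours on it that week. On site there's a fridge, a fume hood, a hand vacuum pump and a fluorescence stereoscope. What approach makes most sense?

I would fix everything on site that afternoon, clear it, and take prepared slides to the confocal. Fixation stops the reporter responding to cutting and travel. This assumes an ordinary GFP-type expression reporter, as ratiometric physiological sensors generally need live imaging.

1. Check which green protein you have. In rice blades, mClover3 fades in ClearSee unless scraped and thoroughly fixed, mNeonGreen is best imaged live, and others need testing. Try the method on spare reporter-positive plants first, comparing fresh and cleared pieces on the stereoscope. Include non-transgenic plants, ideally droughted too, because stress raises autofluorescence.
2. Prepare labelled tubes of fresh 4% paraformaldehyde in PBS in the hood, with 0.1% Silwet L-77 to wet the leaves. Avoid alcohol-based fixatives, which can quench GFP.
3. Sample the same leaf and position on every plant, alternating treatments within about two hours. For mClover3, or if the pilot fades, razor-scrape the wet adaxial surface two or three times. Put several 2 to 3 mm strips straight into fixative, before the reporter can respond to wounding, keeping some as spares.
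4. Fix under vacuum at room temperature in mixed-treatment batches in the hood. Slowly release and reapply it five times initially, then every 15 minutes, checking beforehand that your hand pump holds a vacuum. Give each batch the same total fixation, three hours for mClover3 and as a starting point for other variants, even if strips sink sooner.
5. Wash three times in PBS and transfer to ClearSee in the dark at room temperature, changing it every day or two. Intact strips can take weeks, so for that week's session cut thin transverse razor sections first. These clear in days and expose the inner tissues.
6. Check sections on the stereoscope, choosing by quality rather than brightness, and mount several coded samples per slide under #1.5 coverslips.
7. At the confocal, allow 30 minutes for setup, leaving about three minutes per plant. Take one short 20x stack each at fixed settings, with treatments interleaved, and treat each plant as one replicate.

If that pace proves unrealistic, image a balanced random subset and book another session, since fixed samples usually keep for weeks in the dark. Include all treatments in each session.

If you have mNeonGreen, or processing still kills the signal, take a subset of potted plants to the confocal and section them fresh. Either way, quick stereoscope photographs at harvest make a useful backup, though they cannot separate inner tissues.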